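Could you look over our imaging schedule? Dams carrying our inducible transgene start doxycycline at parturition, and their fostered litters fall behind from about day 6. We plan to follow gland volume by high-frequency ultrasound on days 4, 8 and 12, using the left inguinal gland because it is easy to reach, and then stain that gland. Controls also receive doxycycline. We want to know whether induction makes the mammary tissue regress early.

Add the thoracic #3 glands to every session, with the same standing as the inguinal #4 glands. Pups live on the output of five pairs, and #3 can involute while #4 retains normal markers. Scanning one position repeatedly cannot reveal what happens elsewhere.

At each visit, inspect all five pairs, scan both positions, and log suckled teats and pup deaths. This helps you judge whether shrinkage preceded or followed abandonment, which itself causes local involution.

Volume also changes with milk filling, so confirm the diagnosis in tissue. On day 12, photograph the glands in place and weigh #3 and #4 separately, fixing one side and freezing the other. At both positions, measure alveolar abundance, nuclear density, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Look for alveolar loss with higher pSTAT3, more cell death and lower pSTAT5.

Compare groups within each position, treating dams as the replicates. Evidence for this regional split comes from a single mutant line, so check it in yours by testing whether the within-dam difference between positions depends on genotype.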